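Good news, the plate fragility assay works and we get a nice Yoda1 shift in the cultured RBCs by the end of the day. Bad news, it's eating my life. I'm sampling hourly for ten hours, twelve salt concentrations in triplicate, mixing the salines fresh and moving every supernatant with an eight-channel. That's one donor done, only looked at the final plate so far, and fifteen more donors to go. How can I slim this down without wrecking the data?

Cut the time points first, since the final plate may be all you need. With 1 µM Yoda1 in RPMI/Albumax, the shift takes roughly six hours to appear, so the first few hourly samples probably add little. Before donor two, analyze the other nine plates and plot the midpoint shift against time. If your question is whether Yoda1 shifts fragility, keep just the earliest time on the plateau, or ten hours if it is still climbing (or try overnight to shorten your day). If kinetics matter, keep baseline, one point on the rise and the endpoint, each with matched vehicle. Confirm the choice on the next two donors, then fix it.

Next, drop to duplicates if your triplicates agree, because your power comes from donors. Eight concentrations will usually do, with water, isotonic saline and six spanning both transitions. Refit donor one using only those wells, and keep all twelve if the midpoints move or donors differ widely. For vehicle and one dose, three times with eight salts in duplicate is 96 wells per donor instead of 720.

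Make the buffered salines once for the whole study, filter them and refrigerate them tightly capped. Fill assay plates from a sealed deep-well block, brought to the same temperature each time. With eight salts down a column, each curve takes one stroke of your eight-channel.

Keep the supernatant transfer, since pellets interfere with the reading, but use V-bottom plates to make it easier. You can then run two or three donors a day, staggered by 20 minutes.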